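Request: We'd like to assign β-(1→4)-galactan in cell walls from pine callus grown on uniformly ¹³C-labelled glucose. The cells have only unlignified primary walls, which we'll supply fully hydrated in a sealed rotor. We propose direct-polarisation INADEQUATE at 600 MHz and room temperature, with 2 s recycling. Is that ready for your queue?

Reply: This experiment favours moving chains, so I checked whether your material will let them move. A polymer's name doesn't guarantee that. In pine compression wood, for instance, galactan sits in a comparatively dry, lignified secondary wall, where it is too rigid and disordered for INADEQUATE to resolve well from cellulose.

Your sample is also pine, but contains only hydrated primary walls. There, galactan forms flexible pectin side chains with narrow lines, and these are the conditions that the experiment suits. The short delay will also play down rigid cellulose, which recovers slowly. Send the rotor, and we'll run it with the settings you propose.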